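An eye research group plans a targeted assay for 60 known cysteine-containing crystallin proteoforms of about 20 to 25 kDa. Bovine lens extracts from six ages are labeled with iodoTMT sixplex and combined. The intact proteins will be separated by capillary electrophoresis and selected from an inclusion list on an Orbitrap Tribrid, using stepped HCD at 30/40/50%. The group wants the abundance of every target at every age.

**1. If all the targets are identified, will they all be measured at six ages?**

Probably not. Neither electrophoresis nor an inclusion list changes the fact that an intact protein needs much harsher collisions for reporter release than for sequencing. As few as a quarter might show every channel, even if their ratios are accurate.

**2. How should the group acquire the data?**

It should schedule two MS2 events for each target, with 25% CID to confirm identity and 80% HCD to generate reporters, starting from a 2 m/z window. It should then sum reporters across scans matching in deconvolved mass within 10 ppm and 30 seconds, and accept only complete sets. The cycle is slower, but the usable yield may roughly double.

**3. What coverage should it expect?**

Multiply identified targets by the cysteine-containing fraction and by completeness. Even if all are identified, 60 × 1 × 0.6 gives only about 36. That factor is borrowed from untargeted, mostly bacterial work, so the group should count complete targets in a trial injection and adjust the energies and forecast accordingly.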